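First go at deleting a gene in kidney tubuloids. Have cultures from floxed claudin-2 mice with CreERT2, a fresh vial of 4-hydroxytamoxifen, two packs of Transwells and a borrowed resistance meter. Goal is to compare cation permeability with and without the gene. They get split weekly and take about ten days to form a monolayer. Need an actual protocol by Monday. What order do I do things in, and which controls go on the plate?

Delete first, then seed. On Monday, treat half of one culture with 1 µM 4-hydroxytamoxifen and half with matched ethanol for 48 to 72 hours, refreshing daily. Wash out, confirm recombination by PCR at the next split, and seed coated Transwells densely.

Plate triplicates of treated and vehicle cells, coated blanks and, if available, treated Cre-negative cells. Check now that your cultures express claudin-2, since tubuloids can lose proximal identity.

Follow resistance to its plateau around day ten, subtracting blanks and multiplying by area. Knockouts should read higher. For cation selectivity, replace half the apical NaCl with isosmotic mannitol, measure the blank-corrected dilution potential in millivolt mode, and calculate PNa/PCl. Finally, stain the filters for claudin-2 and ZO-1, and repeat with three independent cultures.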